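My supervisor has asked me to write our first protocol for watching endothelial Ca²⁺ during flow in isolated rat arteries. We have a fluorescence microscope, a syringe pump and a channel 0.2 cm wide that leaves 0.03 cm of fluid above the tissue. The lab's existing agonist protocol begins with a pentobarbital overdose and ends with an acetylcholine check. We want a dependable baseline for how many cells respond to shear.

I must change the euthanasia to CO₂ before anything else. I will specify a rising concentration at our approved fill rate, followed by femoral exsanguination, if approved here, to confirm death without harming the neck vessels.

Copying the old protocol is tempting, but some pentobarbital preparations leave the endothelium almost unresponsive to flow even after it has been dissected and washed. Pentoject is the known example, while Euthatal seems to leave it working. Our agonist experiments would never have warned us. Flow is thought to release the cells' own acetylcholine, and supplying it ourselves would hide a failure of that release.

My record sheet needs spaces for the killing method and every drug, plus brand, manufacturer, batch and excipients for pentobarbital. Anyone who needs the injection must first show, in a few rats, that their product gives the same flow response as CO₂. A new product means a new comparison.

I will mix physiological saline on the day, with 5 mM glucose and 2 mM pyruvate, because leaving out pyruvate costs roughly a quarter of the peak.

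Next I need 2–2.5 dyn/cm² with no agonist present. Shear is 6ηQ/(wh²). Taking viscosity η as about 0.007 poise at 37 °C, width w as 0.2 cm and gap h as 0.03 cm, a flow Q of 0.01 cm³/s gives about 2.3 dyn/cm². That means setting the pump to 0.6 mL/min. I expect almost all cells to respond on runs spaced 20 minutes apart.

Finally, I will apply 100 nM acetylcholine on its own and report both response percentages. Two failures would send me to dissection and loading. An isolated flow failure would send me to the perfusion line and the drug record.

The evidence covers only young adult male rat carotids in one laboratory, so I will start with carotids and test other vessels before generalising.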